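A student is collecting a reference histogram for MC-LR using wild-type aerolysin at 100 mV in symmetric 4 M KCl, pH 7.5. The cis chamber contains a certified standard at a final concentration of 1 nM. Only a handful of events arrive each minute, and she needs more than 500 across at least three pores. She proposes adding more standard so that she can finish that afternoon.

1. When would adding more backfire? It backfires when aerolysin, which captures microcystins efficiently and retains them, is already overloaded. Micromolar MC-LR, or just 50 nM MC-LY or MC-LW, can cause two-level blockades that stay stuck.

2. Does that explain her slow run? It does not. She has only 1 nM MC-LR, near the detection limit, where a few events per minute are expected because molecules seldom arrive.

3. What should she do? She should add standard as proposed, reaching about 50 nM, keep 100 mV, and collect her histogram.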